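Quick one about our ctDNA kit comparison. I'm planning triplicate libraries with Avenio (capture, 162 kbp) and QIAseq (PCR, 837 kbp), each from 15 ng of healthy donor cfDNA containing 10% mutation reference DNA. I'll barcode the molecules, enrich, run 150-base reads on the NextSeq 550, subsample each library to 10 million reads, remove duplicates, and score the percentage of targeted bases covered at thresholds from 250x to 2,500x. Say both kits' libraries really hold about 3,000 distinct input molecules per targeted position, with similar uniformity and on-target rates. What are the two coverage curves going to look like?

Ten million 150-base reads give you 1.5 billion bases, which is at most about 9,300x raw depth over Avenio's panel but only 1,800x over QIAseq's. That fivefold difference wouldn't matter after deduplication if both libraries were sequenced to saturation, but with 3,000 molecules per position you have about three reads per molecule for Avenio and just 0.6 for QIAseq.

Random sampling would then recover roughly 95% and 45% of the molecules, or about 2,850x and 1,350x unique depth. At an illustrative 70% on-target rate, those become roughly 2,650x and 1,000x. To compare the chemistries, subsample in proportion to panel size, such as 1.9 million Avenio reads against 10 million QIAseq reads, or 10 million against 52 million to approach saturation.

As planned, both curves will start near 100% at 250x. QIAseq will fall steeply around 1,000x to 1,400x and be near zero by 2,500x, while Avenio stays high until around 2,000x to 2,500x. Avenio will look much better purely because its panel is smaller.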